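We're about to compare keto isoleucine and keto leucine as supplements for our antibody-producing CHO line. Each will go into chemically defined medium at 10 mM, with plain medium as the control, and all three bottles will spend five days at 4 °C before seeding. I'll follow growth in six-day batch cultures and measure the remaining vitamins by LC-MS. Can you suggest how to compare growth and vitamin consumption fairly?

Add a riboflavin measurement for every bottle, at mixing and at seeding. Your keto isoleucine dose lowers the signal by roughly two-thirds in one cold, cell-free CHO formulation. Accelerated breakdown is the leading explanation, ahead of the additive merely dampening the LC-MS response, and standard addition will separate the two. Keto leucine can hasten riboflavin breakdown in water, so watch for a loss in that medium too.

For each culture, subtract final riboflavin from its own seeding concentration. Take off the loss in a matching cell-free flask, then divide by the time integral of viable cell density. Starting all three from the control's value would credit cells with consuming anything lost during those five days.

A growth difference could come from the keto acid alone or partly from scarce riboflavin. If the bottles differ, include cultures topped up to the control level and verify them by assay. Differences that remain are not due to the shortage, so choose between the supplements on that matched comparison.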